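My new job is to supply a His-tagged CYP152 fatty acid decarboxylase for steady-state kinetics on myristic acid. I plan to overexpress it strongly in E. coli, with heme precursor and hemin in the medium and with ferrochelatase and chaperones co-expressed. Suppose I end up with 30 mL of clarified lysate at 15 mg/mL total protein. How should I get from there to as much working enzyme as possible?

I should incubate the clarified lysate with hemin for 16 hours before it touches a column. The dose is 0.02 mg per mg total protein, so my 450 mg of protein calls for 9 mg. I will try dissolving it fresh in dilute NaOH, adding it dropwise, checking the pH, and mixing in the dark at 4 °C.

My instinct would be to purify at once, but E. coli cannot supply enough heme during such strong expression, even with my supplements. About half the enzyme would come out empty. Waiting gets me around three quarters occupancy and half again as much heme-bound enzyme.

The extra heme could be seated in previously vacant pockets or merely clinging to the wrong sites, and proper seating is the better bet. Treated enzyme is active, but for kinetics I want activity per heme as well as moles of heme per mole of enzyme.

Another soak after purification would add no bound heme. I will book one incubation, then spin, run the nickel column and desalt.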